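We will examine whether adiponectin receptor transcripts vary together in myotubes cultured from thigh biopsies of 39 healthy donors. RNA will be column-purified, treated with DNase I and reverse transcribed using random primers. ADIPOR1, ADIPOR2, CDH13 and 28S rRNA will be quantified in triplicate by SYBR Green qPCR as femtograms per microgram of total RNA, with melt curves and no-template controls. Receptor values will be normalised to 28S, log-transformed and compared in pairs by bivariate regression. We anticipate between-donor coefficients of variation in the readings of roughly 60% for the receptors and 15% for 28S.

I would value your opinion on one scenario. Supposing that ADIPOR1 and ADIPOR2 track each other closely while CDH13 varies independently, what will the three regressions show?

The feature of this design that most needs weighing is the shared denominator. Each receptor is divided by the same 28S reading, so after log transformation every variable contains the same subtracted term. This can create a positive correlation between transcripts that are otherwise unrelated, and its size depends on how much 28S varies relative to the receptors.

The anticipated figures allow a rough calculation. A coefficient of variation of 60% corresponds to a variance of about 0.31 on the natural log scale, and 15% corresponds to about 0.022. If the 28S variation is independent of the receptors, the induced correlation is 0.022 divided by 0.33, or about 0.07, which accounts for less than 1% of the variance. With 39 donors, a correlation must reach about 0.32 to be significant at the 5% level, and sampling error around zero is about 0.16. The artefact is therefore well within the noise. To the extent that 28S reflects real differences in RNA input or reverse transcription, normalising will remove shared variation, as intended.

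The effect on a strong relationship is smaller still. An underlying correlation of 0.80, for example, would become about 0.81. The normalisation is therefore suitable, and 39 donors are ample to distinguish close tracking from independence, although a weak association could not be excluded.

In your scenario, ADIPOR1 against ADIPOR2 will show a strong, highly significant positive relationship, with a slope approaching one if the two change in proportion. CDH13 against ADIPOR1 and CDH13 against ADIPOR2 will each show a diffuse scatter with a nearly flat slope. Their correlation coefficients should resemble each other, will usually fall between roughly −0.25 and +0.4, and will most likely be non-significant.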